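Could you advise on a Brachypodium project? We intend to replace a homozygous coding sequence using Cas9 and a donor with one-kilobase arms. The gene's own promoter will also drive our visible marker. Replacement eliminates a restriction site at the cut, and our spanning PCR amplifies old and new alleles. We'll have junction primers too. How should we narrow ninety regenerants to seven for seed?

Be careful about recognising your product by size when related molecules are present, because anything that matches will swell the apparent yield. Protein purifiers see this when bovine light chains hide within an antibody fragment's single chromatography peak.

Your marker's promoter may let donor copies recombine into the expected junction and integrate elsewhere. Together with mutation or chimerism, that could give a half-cut, correct-junction plant that transmits no replacement. I'm extrapolating from limited barley evidence, so your progeny will have to decide.

Start with plants that have any junction and an amplicon wholly resistant to digestion, judged beside a completely cut parental control. Loss of both sites probably marks the vigorous cutting needed for heritable replacement. Keep oversized junctions, since true targeting can involve end joining on one side, and use half-cut plants only to reach seven. Among twelve selfed offspring each, find those retaining the junction without the original allele, then sequence their spanning product and check both ends.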